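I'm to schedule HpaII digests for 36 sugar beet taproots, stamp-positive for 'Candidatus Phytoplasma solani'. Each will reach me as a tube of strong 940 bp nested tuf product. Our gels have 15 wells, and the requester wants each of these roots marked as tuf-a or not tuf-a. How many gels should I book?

One amplification and one enzyme make a narrow route to a type, and such routes can drop samples or merge categories. In beet, the standard PCR can inexplicably miss nearly half, which calls for fusAF1/tufBR1 and fusAF2/tufBR1, and tuf-d hides within tuf-b without TaiI.

But all my roots come with good product, so none needs rescuing. And HpaII is sufficient for recognising tuf-a, since tuf-b and tuf-d both belong in my other column.

I'll digest with HpaII alone at 37°C and use 8% polyacrylamide. A ladder and tuf-a and tuf-b references from the same primers leave twelve sample wells per gel, so I'll book three gels.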